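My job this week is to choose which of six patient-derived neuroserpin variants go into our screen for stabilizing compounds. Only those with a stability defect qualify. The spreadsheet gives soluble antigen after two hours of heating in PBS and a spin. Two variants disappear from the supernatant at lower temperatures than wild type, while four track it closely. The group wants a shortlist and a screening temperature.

Dropping those four would mean trusting their negative results, and all I know is that they cope in dilute buffer. Neuroserpin passes through the crowded endoplasmic reticulum, where self-association is favoured. I could be discarding variants that need a stabilizer.

Before choosing, I will retest them beside wild type at 250 μg/ml, both with and without 30% (w/v) Ficoll 70. Triplicates get two hours of heat at 2°C intervals around each transition, then chilling, 20 minutes at 10,000 × g, and ELISA. Each reading gets divided by the 4°C value for that protein and medium.

From the fitted midpoints I want ΔT50, variant minus wild type, in each medium, plus the difference between those gaps, all with confidence intervals. Any variant that falls behind only in Ficoll joins the two obvious candidates. I would screen it in Ficoll near its midpoint there, since PBS shows no defect to rescue.

There is too little evidence to guess whether any will move. Those that still match get labelled "no heat-stability defect detected", which leaves folding and activity open.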